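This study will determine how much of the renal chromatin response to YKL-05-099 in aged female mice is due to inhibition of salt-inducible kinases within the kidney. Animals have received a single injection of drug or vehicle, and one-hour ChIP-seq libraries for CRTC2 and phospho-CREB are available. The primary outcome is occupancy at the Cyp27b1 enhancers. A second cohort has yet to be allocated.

A vehicle comparison alone cannot establish this, because the drug may raise parathyroid hormone (PTH) enough to mimic a hormone injection. Since that rise is inconsistently reported, we will measure PTH and FGF23 in the second cohort from 30 minutes to 24 hours, including one and three hours. We will also test injected PTH, separately timed, and the unrelated inhibitor SK-124, verifying CRTC2 recruitment without increased PTH. Changes shared by both inhibitors will count as probably on-target. Changes confined to groups with elevated PTH will count as probably indirect, pending receptor blockade.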